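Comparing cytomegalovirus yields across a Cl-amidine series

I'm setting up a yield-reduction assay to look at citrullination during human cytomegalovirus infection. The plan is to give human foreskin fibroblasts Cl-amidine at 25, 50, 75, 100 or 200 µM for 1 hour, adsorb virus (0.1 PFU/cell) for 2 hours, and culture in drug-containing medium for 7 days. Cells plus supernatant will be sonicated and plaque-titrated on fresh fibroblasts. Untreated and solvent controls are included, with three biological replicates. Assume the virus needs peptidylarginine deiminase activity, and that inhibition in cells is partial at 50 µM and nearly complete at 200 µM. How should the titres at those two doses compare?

If this experiment gave a convincing but wrong answer while the untreated and solvent controls looked fine, the fault would most likely lie in something only the drug-treated samples experience.

The first candidate is a week of Cl-amidine damaging the fibroblasts, since dying cells make little virus. To mimic a hundredfold reduction through cell loss alone, it would have to destroy nearly the whole monolayer, which you would see. Subtler metabolic stress could contribute, but Cl-amidine has modest cellular potency and is generally tolerated by non-transformed cells in this range, and confluent fibroblasts are fairly resilient. I would not expect toxicity to dominate. Uninfected wells given 200 µM for the same seven days, with a viability readout, would document that.

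The second candidate is drug travelling with the sonicate into the plaque assay and suppressing plaques there. A hundredfold dilution takes 200 µM down to 2 µM, far below your partially effective dose, and removing the inoculum lowers it further. Carryover could matter in nearly undiluted samples, so check that counts scale with dilution at the top dose. It would at most exaggerate a titre that was already very low.

Otherwise, the design suits the question. At 0.1 PFU per cell, most cells start uninfected, and seven days allows a second round of replication, so a reduction in each round compounds. Harvesting cells with supernatant also prevents a release defect from looking like lost production.

On your assumptions, the titre at 200 µM should be much lower than at 50 µM. As a rough estimate, 50 µM should leave readily measurable virus, severalfold to tenfold below the solvent control, while 200 µM should lower it by a further one to several logs, possibly to the detection limit. The exact gap depends on how steeply yield follows enzyme activity, but the direction should hold.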